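Chemical preservation can change the dimensions it is meant to record. When muscle is dehydrated and set in Technovit resin, X-ray scattering can still reveal a regular filament lattice, but with spacings nearly a third too small. The regularity gives no warning that anything has moved.

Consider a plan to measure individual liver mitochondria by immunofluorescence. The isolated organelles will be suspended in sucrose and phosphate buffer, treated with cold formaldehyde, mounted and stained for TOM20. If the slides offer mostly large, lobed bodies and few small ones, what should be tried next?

Here again, native size is being read from a single treated preparation, although treatment can shift whatever it immobilises. Where embedding draws filaments closer, fixation might join whole organelles, which would be misread as enlarged or fused mitochondria. Muscle offers no remedy, since it tolerates formaldehyde alone well.

Isolated nerve terminals are a closer guide. Formaldehyde clumps them in suspension even when brief, cold and quenched, whereas the crosslinker EGS adds no visible clumps. The substitution is untested in mitochondria, so run a pilot.

Fix with 2–2.5 mM EGS for ten minutes, quench with 50 mM glycine, and allow an hour on polylysine glass without centrifugation. Its positive charge should hold negatively charged particles. Compare sizes with unfixed and formaldehyde-treated aliquots at equal density. Since clusters may also precede fixation, limit pelleting and waiting, and check a mixture of separately dyed aliquots for two-coloured bodies.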